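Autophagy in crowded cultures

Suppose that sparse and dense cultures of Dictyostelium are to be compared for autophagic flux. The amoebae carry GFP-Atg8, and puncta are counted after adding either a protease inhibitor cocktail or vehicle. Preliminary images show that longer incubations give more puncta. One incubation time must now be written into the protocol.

The largest response may include drug-induced puncta unrelated to autophagy, even in healthy cells. Therefore, run the pilot at both densities in wild type and in an atg1 knockout carrying the same reporter. At each time, subtract each strain's mean vehicle count from its mean drug count. Reproducible accumulation in wild type, with degradation impaired, sets the minimum exposure. The first drug response in the knockout, which cannot form autophagosomes, sets the maximum. Choose one time between them, even if inhibition is incomplete, and confirm that the knockout's response there is negligible.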